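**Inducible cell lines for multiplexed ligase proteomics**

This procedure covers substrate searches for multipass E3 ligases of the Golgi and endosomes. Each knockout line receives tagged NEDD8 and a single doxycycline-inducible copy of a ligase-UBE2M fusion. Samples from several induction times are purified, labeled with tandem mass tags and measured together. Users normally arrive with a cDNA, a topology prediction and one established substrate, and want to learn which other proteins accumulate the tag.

Compare about three RING-free fusions for NEDD8 transfer before committing to a stable line.

1. **Clone short and long versions together.** Include the smallest cytosolic domain that could bind substrates or ubiquitin, an extension through its neighboring binding region, and the full RING deletion. The last preserves the most biology but can be nearly inactive, while soluble fragments can modify membrane-anchored proteins.
2. **Pilot them transiently in knockout cells with tagged NEDD8.** Include unfused ligase to establish background.
3. **Blot for the fusion, total conjugates and modification of the established substrate.** An expression band shows only that protein was made.
4. **Integrate only constructs passing both activity tests.** Neither controlled induction nor multiplexing can recover labeling that never happened. Recheck activity after integration, since expression may fall.
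5. **Carry two active designs forward where possible.** Fragment boundaries can change yield severalfold, although more hits need not mean better specificity.
6. **Validate with the intact ligase.** The false-positive rate is unknown, and fragments may overlook recognition inside the bilayer. Their advantage rests on one ligase, so repeat the pilot for each new target.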